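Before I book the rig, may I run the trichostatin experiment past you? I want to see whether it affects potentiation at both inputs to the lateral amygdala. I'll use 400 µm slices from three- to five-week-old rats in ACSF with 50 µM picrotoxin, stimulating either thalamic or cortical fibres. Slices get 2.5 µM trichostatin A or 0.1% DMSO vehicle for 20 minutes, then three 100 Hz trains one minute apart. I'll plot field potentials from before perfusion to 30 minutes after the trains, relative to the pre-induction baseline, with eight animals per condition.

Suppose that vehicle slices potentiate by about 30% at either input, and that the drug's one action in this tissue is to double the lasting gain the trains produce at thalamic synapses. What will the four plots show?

If I imagine this giving a wrong answer, my first suspect is trichostatin changing ordinary transmission, which normalising to the pre-induction baseline could hide or carry forward as drift. It would need to add about 30% at just one input to mimic the effect. But the supposed action excludes that, and plotting from before perfusion would expose such a change during wash-in.

What the vehicle can't show me is whether the field response stays proportional to synaptic strength at larger gains. Amygdala fields include a spike component, and picrotoxin favours polysynaptic firing. A ceiling would have to lie below about 160% of baseline to shrink the effect, whereas a test response near half-maximal leaves room up to roughly 200%. Measuring the early, short-latency component should keep any distortion modest.

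I therefore expect all four plots to stay flat at 100% through perfusion, rise after the trains, perhaps with a brief overshoot, and then settle. At 30 minutes, thalamic vehicle, cortical vehicle and cortical trichostatin should each sit near 130%, with the cortical curves overlapping. Thalamic trichostatin should sit near 160%, since the gain doubles from 30% to 60%. I'd book the rig.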